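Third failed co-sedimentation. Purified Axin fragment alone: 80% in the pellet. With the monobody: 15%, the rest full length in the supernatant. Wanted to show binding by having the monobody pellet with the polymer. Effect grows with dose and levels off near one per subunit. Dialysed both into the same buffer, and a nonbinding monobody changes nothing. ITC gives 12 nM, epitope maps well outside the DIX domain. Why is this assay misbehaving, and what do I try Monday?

Your assay looks fine. The monobody is most likely preventing or reversing Axin assembly, leaving little polymer to pellet with. The effect saturates near one per subunit, and your controls exclude buffer, degradation and nonspecific protein effects. ITC already shows binding.

An epitope outside DIX doesn't contradict this. A bound monobody could clash with neighbouring subunits or favour a conformation that polymerises poorly. Alternatively, it could block contacts that bundle or aggregate filaments, leaving short polymers too small to pellet.

On Monday, run Axin with and without a 1.2-fold molar excess of monobody on SEC-MALS, loading near your pelleting concentration because DIX polymers fall apart on dilution. A roughly 1:1 complex supports blocked polymerisation, while larger soluble species suggest shortened or unbundled filaments. Negative stain of the unspun samples will help distinguish these, and is a good fallback without MALS.

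Alongside that, add monobody before and after assembly, and spin at 10 minutes and two hours to see whether it dismantles existing material. If you have a polymerisation-defective DIX mutant such as M3 or M4, include it to test whether the original pellet depends on DIX.

Plot your three runs as fraction pelleted against molar ratio, because you may already have the first figure on an assembly inhibitor. For a gel showing binding, use a pull-down.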